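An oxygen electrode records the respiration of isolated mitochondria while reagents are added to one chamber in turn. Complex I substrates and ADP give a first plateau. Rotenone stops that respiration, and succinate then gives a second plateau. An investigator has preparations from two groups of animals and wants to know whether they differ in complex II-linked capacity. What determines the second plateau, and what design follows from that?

The plateau depends on how much succinate dehydrogenase is active. As a simplification, write:

observed rate = capacity × fraction left uninhibited

Equal rates therefore imply equal capacities only if those fractions match.

Oxaloacetate strongly inhibits this enzyme. Rotenone limits its formation from malate, but the earlier substrates remain in the chamber, and aspartate aminotransferase keeps working:

glutamate + oxaloacetate ⇌ α-ketoglutarate + aspartate

Glutamate should thus relieve inhibition, and α-ketoglutarate should promote it. In brain mitochondria, starting with α-ketoglutarate can cost two-fifths or more of the rate and conceal a group difference of about a fifth. Good coupling, ample ADP and close replicates cannot exclude this. The comparison needs glutamate, which gives the following design.

1. Begin with 10 mM glutamate and 2 mM malate, without α-ketoglutarate. Add 2 mM ADP and 10 mM pyruvate for the complex I-linked rate.
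2. Add about 1.5 µM rotenone, then 10 mM succinate, and read the plateau. Titrate both to confirm that they suffice.
3. Add atractyloside for the non-phosphorylating rate. Compare absolute rates as well as respiratory control ratios, because two rates falling together can preserve their ratio.
4. Run α-ketoglutarate separately on each preparation. Calculate suppression as 1 − (succinate rate with α-ketoglutarate / succinate rate with glutamate), and see whether the group difference changes. Groups may be suppressed unequally, so never rescale by one factor.
5. Confirm with another glutamate protocol, such as succinate before rotenone.

A succinate-specific deficit should spare complex I-linked and complex IV rates, raising the ratio of complex I-linked to complex II-linked respiration. Blaming the enzyme itself requires a direct assay.

The mechanism is inferred and the evidence is confined to mouse brain under particular conditions, so use step 4 to check your material. The groups may still match with glutamate. Until that is tested, report α-ketoglutarate runs with their substrates named and possible masking acknowledged.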